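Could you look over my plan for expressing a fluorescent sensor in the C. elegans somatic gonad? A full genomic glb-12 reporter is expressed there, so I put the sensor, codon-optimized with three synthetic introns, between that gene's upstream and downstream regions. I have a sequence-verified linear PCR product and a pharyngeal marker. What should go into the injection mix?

Your mix also needs the native glb-12 introns. The flanks drive somatic gonad expression only when these are present, and synthetic introns do not substitute. You need not reclone. From genomic DNA, amplify and purify three short products covering intron 1, introns 2 and 3, and intron 4. Inject each at 2–6 ng/µL with your marker and the sensor at 50 ng/µL. The benefit has not been quantified, so compare lines made with and without the fragments, scoring the somatic gonad itself.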